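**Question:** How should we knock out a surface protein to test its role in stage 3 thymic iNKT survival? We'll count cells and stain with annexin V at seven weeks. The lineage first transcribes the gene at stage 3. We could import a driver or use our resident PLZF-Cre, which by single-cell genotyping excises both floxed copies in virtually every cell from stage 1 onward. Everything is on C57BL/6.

**Best answer:** Removing something partway through development is a race, because cells that still have it at the critical step can obscure its role. PLZF-Cre probably loses that race with Il2rb: deletion is delayed and incomplete, receptor persists, and iNKT populations stay normal although germline knockouts are depleted.

For that to happen, cells need either an intact gene or protein made earlier. Yours lose both copies two stages before transcription begins, so they have neither. Use your resident line. Breed Cre-positive homozygous floxed mice, compare them with the usual age-matched controls, and read the counts and annexin staining as a straightforward test of the protein's role.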